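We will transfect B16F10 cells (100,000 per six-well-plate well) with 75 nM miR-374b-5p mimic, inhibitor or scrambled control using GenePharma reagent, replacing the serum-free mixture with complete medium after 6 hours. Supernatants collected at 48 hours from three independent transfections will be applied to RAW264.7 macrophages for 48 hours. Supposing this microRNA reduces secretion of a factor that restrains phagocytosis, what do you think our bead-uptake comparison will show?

I start with the direction of the effect. More miR-374b-5p means less of the restraining factor in the supernatant, which should release phagocytosis, while inhibiting the endogenous microRNA should do the reverse.

Could leftover mimic reach the macrophages and act on them directly? The medium change at 6 hours removes most free complexes. Some mimic may leave in vesicles, but it would have to reach an active dose and hit a phagocytosis regulator in RAW264.7 cells, so I doubt it would override the secreted factor.

I also wonder about spent medium, since B16F10 cells grow quickly. However, 100,000 cells is a modest starting density for a six-well plate, and the scrambled control shares the same conditioning time. It would take a large growth or survival difference between groups to reorder the results, and nothing here suggests one.

I therefore expect the highest bead uptake with supernatant from mimic-transfected cells, intermediate uptake with the scrambled control, and the lowest with the inhibitor. The inhibitor's effect may be the smaller one, because it depends on how much endogenous miR-374b-5p is already repressing the factor.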